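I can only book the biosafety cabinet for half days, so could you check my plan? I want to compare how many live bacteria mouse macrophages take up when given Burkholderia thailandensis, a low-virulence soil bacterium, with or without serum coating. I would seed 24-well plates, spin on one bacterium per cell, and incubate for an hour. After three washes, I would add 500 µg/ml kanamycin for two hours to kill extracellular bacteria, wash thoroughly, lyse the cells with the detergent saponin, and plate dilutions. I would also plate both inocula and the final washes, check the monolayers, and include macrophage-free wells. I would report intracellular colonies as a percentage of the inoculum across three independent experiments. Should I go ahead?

Serum could change the bacteria before they ever meet a macrophage, so would the two groups start with equal live doses? Complement might kill some, and clumping could make several count as one colony. However, both inocula are plated, so a substantial loss of colony-forming units would be visible, and each group is expressed against its own input. Spinning the bacteria down also reduces any difference in how quickly they reach the cells.

Could coated bacteria stick outside the cells and be counted as internal? That would require them to survive the kanamycin. B. thailandensis is naturally resistant to several aminoglycosides, but kanamycin at this high concentration is suitable for protection assays. The macrophage-free wells would reveal survivors, including those stuck to plastic, and the plated final washes would reveal loose ones. Antibiotic carryover seems unlikely to matter either, since even three washes leaving a twentieth each time would reduce 500 µg/ml to below 0.1 µg/ml.

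Might one group lose more macrophages? Damaged cells would detach or admit kanamycin, making greater uptake look smaller. At one bacterium per cell, though, most infected cells receive only one or two, and three hours is early for extensive damage or cell fusion. The monolayer check covers this, and saponin lysis is the same for both groups.

Does the timing let growth or killing inside the cells obscure uptake? Coating can affect what happens after entry, but there is little time for the bacteria to escape the phagosome and multiply much. Some early killing is inherent in this assay, and the proposed readout, live intracellular bacteria as a percentage of input, describes what is actually measured. Three hours of incubation also leaves about an hour for handling in a four-hour booking, which is tight but workable with cells seeded beforehand.

Yes, go ahead as planned. I am fairly confident that these controls and three independent experiments will give you a fair comparison.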